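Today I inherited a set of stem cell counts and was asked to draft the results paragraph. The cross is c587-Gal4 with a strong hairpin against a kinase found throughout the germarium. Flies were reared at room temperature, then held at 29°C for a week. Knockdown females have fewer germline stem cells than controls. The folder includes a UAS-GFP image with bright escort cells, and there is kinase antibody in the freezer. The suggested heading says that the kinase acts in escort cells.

I cannot use that heading yet. On this schedule, c587 RNAi can essentially erase a protein from cap cells, as well as depleting escort and early follicle cells. The GFP picture misses this, probably because silencing takes less Gal4 than visible fluorescence does. Larval expression may contribute too.

So the antibody comes out. I will repeat the schedule, pick out cap cells by PZ1444, shape and position, and divide their background-subtracted intensity by that of control cap cells. The other cell types get the same treatment, with germ cells as my staining reference. I also want a second hairpin and some unshifted females. The precedent is qualitative and covers few proteins, and a stable kinase might persist.

Simply rearing at 18°C would not save the claim, since cap cell protein can still fall when only adults are warmed.

For now I will write that somatic knockdown reduces stem cell number. If cap cells prove depleted, singling out escort cells will take another driver or a cell-specific rescue, confirmed by staining.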